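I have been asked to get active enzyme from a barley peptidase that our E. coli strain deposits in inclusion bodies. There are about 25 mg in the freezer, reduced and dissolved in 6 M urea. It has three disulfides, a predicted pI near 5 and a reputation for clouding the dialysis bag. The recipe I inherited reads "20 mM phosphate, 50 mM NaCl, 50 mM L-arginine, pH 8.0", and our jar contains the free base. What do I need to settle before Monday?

First, I need to decide when the pH gets set. I would normally do it last, but this much free base carries the phosphate to about pH 10–10.5. That alkalinity may help keep the chains apart, so my usual acid adjustment could remove the protection.

I will set the phosphate and salt to 8.0, add 8.71 g/L arginine, and record the cold pH without correcting it. Two separate portions will get HCl, to pH 9 and pH 8.

I will thaw only a little protein, step its urea down on ice, and finish at no more than 0.5 mg/mL. Each buffer gets one small bag in its own cold bath for 16 hours, then 6–12 hours in fresh buffer. After spinning, I will assay everything at one pH. Total activity decides where the remaining stock goes, since a clear solution can hold misfolded enzyme.

The evidence for this comes from just one protein, so pH 8 could still win. Alkali also damages proteins over time, which means fresh urea and no bags left over the weekend.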